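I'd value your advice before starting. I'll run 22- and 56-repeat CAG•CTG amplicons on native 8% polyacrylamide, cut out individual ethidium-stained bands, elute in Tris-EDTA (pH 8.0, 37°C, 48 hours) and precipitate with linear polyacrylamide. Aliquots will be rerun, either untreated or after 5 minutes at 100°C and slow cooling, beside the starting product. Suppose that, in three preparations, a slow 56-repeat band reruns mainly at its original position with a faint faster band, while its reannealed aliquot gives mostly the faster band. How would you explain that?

Following the DNA from the PCR tube, the repeat strands can pair in register or out of register, with CAG and CTG hairpins looping out. Those junctions bend the molecule and slow it markedly in polyacrylamide, so cutting out a slow band selects that population and leaves most ordinary duplex behind.

The first chance for change is the two-day elution and precipitation, which might relax the structures before you heat them. However, realigning the strands means breaking hairpins and many base pairs, which is slow at 37°C. Your untreated aliquot also tests this directly: extensive relaxation would have emptied the slow position, yet most DNA stays there. Relaxation or slight carryover can account for the faint faster band. Recovery losses affect both aliquots alike if you split them after precipitation.

Boiling opens another route, because dilute strands in low salt might fold on themselves instead of finding partners. That would matter if it produced most of the faster band, but such strands generally stain less well and are unlikely to match the duplex's mobility. Your starting-product lane provides the check, and roughly 100 mM NaCl in both aliquots will favour reannealing.

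Finally, PCR stutter can give slow heteroduplexes between strands of slightly different repeat number. These may contribute, and could swap partners on reannealing, so the gel won't establish that the original strands were equal in length. They would still be looped-out forms of your amplicon.

Provided the faster band aligns with the main 56-repeat duplex, I would read the slow band as a long-lived alternative pairing of the amplicon, most likely slipped-strand DNA. It is kinetically trapped, so it survives purification, but melting lets the strands pair afresh, mostly as ordinary linear duplex. A genuinely longer PCR product would have returned to its slow position. Some residual slow material is expected because slipped forms can arise again during cooling.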